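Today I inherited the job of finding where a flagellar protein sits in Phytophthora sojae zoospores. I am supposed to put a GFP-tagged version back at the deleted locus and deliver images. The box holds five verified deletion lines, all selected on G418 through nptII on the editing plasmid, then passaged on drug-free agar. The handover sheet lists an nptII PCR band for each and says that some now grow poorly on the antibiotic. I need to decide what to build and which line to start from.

Resistance can vanish during drug-free passage while the nptII DNA stays put, so those five bands cannot choose my line. Nor do they force me to change markers, since fresh nptII still protects a fully silenced recipient.

The word that worries me is "poorly". A partly silent line would fill my plates with false positives, and I would waste weeks searching them for GFP.

I will plate all five on 50 μg/ml G418 next to wild type and a resistant line, and drop any that grow at all. The rest get RT-PCR, where I need actin present and nptII undetectable, with the resistant line positive. Next comes a mock transformation, which must regenerate well without drug and give zero colonies with it. The approach rests on very few recipients, so that is my own proof. If none passes, I will subculture further or use oxathiapiprolin selection.

Then I can introduce fresh nptII with the tagged donor, its guide sites changed synonymously in case Cas9 persists. Before imaging, I will isolate single zoospores, genotype the lines and compare the gene's transcript with wild type at the stage when it is normally expressed.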